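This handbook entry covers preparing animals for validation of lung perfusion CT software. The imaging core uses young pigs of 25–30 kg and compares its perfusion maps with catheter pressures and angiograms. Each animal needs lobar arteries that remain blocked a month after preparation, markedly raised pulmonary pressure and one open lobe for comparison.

Most people reach for clot or microspheres, but clot dissolves and spheres lodge peripherally.

1. Cut sterile size 0 silk to 15 cm, because long strands alone plug large arteries durably.
2. Flush strands in individually with saline, usually 15–30 per session, so the response controls the dose.
3. Embolize left, right, then left at weekly intervals, sparing the right cranial lobe to carry diverted flow.
4. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg, respectively, or earlier for hypotension, falling output or complete occlusion, because overload can kill.
5. Confirm plugs angiographically, since supporting evidence is limited.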